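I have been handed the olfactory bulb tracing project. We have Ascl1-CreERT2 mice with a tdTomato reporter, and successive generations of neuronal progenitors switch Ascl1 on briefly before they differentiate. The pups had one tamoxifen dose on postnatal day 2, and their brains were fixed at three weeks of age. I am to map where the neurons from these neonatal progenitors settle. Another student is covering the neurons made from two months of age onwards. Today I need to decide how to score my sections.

CreERT2 labelling depends on how strongly each cohort expresses the driver while drug remains, as well as on when the dose is given. That would worry me if the unwanted cohort followed within a day or so and made more Cre, because it could then outlabel my cells. But these brains were fixed at three weeks, before any adult-born neurons existed. That cohort cannot be in my sections, whatever its Ascl1 level. I will score them as usual, counting red neurons in each bulb layer and reporting the distribution for each animal.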